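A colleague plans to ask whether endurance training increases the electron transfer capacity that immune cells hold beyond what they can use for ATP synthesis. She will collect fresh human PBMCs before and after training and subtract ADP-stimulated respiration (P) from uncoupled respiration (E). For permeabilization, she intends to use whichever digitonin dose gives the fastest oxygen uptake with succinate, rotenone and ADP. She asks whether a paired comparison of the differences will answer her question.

Pairing is appropriate, but the detergent could distort every difference she enters. Her titration will rise and fall, and its summit appears, on limited evidence, to be too much for PBMCs. Excess digitonin pushes E under P, which would give her a negative reserve regardless of training.

Before the baseline visits, she should run portions of one healthy sample at her intended dose and a smaller one. Each gets digitonin, pyruvate and malate for about 15 minutes, then ADP, glutamate and succinate for P, then oligomycin and stepwise FCCP for E. In MiR05 with 1 µg/mL oligomycin, 3–6 µg per million cells is a workable start.

Recovery of E, or of both rates, at the smaller dose means she should cut back. P well under E calls for trying more. If no dose lifts E, she should examine oligomycin and FCCP, since either could suppress it.

Because the gap is her outcome and could be real, participants with either ratio under 0.8 need retesting at neighboring doses without being tuned to equality. She should proceed with the pilot dose that brings P and E nearest together while keeping both high.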